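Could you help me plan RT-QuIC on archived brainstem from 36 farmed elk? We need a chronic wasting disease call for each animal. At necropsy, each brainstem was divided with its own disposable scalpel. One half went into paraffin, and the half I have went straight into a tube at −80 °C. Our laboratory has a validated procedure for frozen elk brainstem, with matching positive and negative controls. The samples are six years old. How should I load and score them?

Your halves went straight into the freezer, so your existing procedure is the right one. Archived brain needs separate treatment when it has been fixed, embedded and sectioned. A microtome can then transfer prions between blocks, and concentrated dewaxed homogenate can give signal in negatives. That is when you would deface and sample with separate new blades and establish a calling dilution against many embedded controls. Your tissue never went through that processing, and each animal had its own scalpel.

I would proceed as follows.

1. Match the tubes to the necropsy records. Prion seeding activity keeps well at −80 °C, so six years of storage is no reason to load extra tissue.
2. Take the region your procedure specifies, under your normal containment, using fresh disposable tools for each elk.
3. Prepare the homogenates at the usual strength and in the usual buffer. Label concentrations relative to tissue, remembering that a 10% homogenate is already 10⁻¹.
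4. Dilute to your validated working concentration. Resist going stronger, because concentrated frozen brain inhibits the reaction and can hide a positive.
5. Load the prescribed number of replicate wells, and put your frozen positive and negative elk controls on every plate.
6. Run with the established substrate, temperature, shaking program, reader gain and cutoff time.
7. Confirm that the controls pass, then apply your existing fluorescence threshold and replicate rule. Repeat any plate whose controls fail.
8. Retest equivocal animals as the procedure directs, and send positives through your normal confirmation and reporting route.

You do not need a new titration or a new threshold for this batch, and settings developed for paraffin sections would not transfer to it. The embedded halves can stay in storage unless you want them for confirmatory immunohistochemistry.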